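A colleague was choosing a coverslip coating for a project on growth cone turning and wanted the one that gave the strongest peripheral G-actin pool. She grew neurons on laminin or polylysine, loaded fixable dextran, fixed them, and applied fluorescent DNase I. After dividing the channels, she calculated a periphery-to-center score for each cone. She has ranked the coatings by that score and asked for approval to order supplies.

The ranking is premature. Her division handles thickness, but the score still includes DNase I attached to pointed ends and mitochondria, whose distributions may depend on the coating.

She needs an extracted sister group on each surface, with roughly twelve cones per group and repeats in separate cultures. While the cells are alive, she should apply 1% Triton X-100 for 3–5 minutes in osmotically matched stabilizing buffer containing 10 µM each of phalloidin and taxol. One wash and fixation follow, then identical staining and imaging. The order is essential because fixation traps monomer. Blocking the probe with G-actin is no substitute, since that suppresses binding to monomers and filament ends alike.

For every region and coating, she should calculate f as the extracted mean over the fixed-first mean, using background-subtracted DNase I alone, and list it beside her scores. A higher central f means the score probably undersells peripheral enrichment. That is the likelier outcome, because mitochondria crowd the center, although the expectation rests on one cell type. A higher peripheral f means the enrichment could be spurious. If the coatings differ in this bias, her scores alone cannot justify the order.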